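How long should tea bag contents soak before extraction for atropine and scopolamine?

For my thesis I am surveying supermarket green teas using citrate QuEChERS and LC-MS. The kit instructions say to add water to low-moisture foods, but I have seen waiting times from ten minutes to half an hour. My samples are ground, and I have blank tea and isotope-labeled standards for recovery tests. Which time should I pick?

Start with no soak at all, and use that half hour for shaking in acetonitrile. Put your labeled standards on 2.5 g of dry tea, add 20 mL of acetonitrile, vortex for a minute and shake for 30 minutes. Then add about 1.6 g of the citrate salt mixture and carry on with centrifugation and cleanup.

Your kit instructions were written for pesticides. Atropine and scopolamine are more than 99% ionized in that buffer, and wetting spiked tea gives substantially smaller peaks, most likely because the ions stay in the water while you collect the acetonitrile.

The evidence is not extensive, so verify it before your survey. Try both preparations with identical amounts of acetonitrile, and calculate absolute recovery as the raw area from tea spiked beforehand divided by that from extract spiked afterward. Isotope-corrected values can sit near 100% either way. Soak only if your numbers give you a reason.

Real contamination may resist extraction more than spikes do, so cross-check a naturally positive tea using acidified aqueous methanol.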